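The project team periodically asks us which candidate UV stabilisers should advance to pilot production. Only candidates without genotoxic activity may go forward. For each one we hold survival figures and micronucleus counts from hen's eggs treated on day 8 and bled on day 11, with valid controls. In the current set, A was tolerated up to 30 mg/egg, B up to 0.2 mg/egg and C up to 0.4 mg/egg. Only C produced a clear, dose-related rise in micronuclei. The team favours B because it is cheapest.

Settle each classification before drawing up the shortlist. Advancing everything with unraised counts could send a genotoxin into production.

1. Read each result beside its dose limit. A is an ordinary negative, and C is positive without further testing. Put B on hold, because compounds strongly toxic below 1 mg/egg can kill day-8 embryos at doses too small to produce micronuclei.
2. Book B for a single day-9 application to the inner shell membrane. The older embryo may withstand about twice to ten times as much, which can uncover hidden activity. Avoid daily dosing from day 8 to day 10, since a larger cumulative dose has no established benefit for detection.
3. Redo the range-finding, going above 2 mg/egg if B dissolves. This is the decisive step, as the old doses would leave the extra tolerance unused. Take the highest dose giving at least 40% viability.
4. Set up at least three doses to that limit, plus solvent and positive controls. Allow up to 18 eggs at toxic doses so that enough survive.
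5. Bleed on day 11 and read 1,000 erythrocytes in each of six viable eggs per group. Later dosing does not shift sampling.
6. Replace each count x with √x + √(x+1) before averaging, to steady the variance.
7. Confirm that the assay performed properly. The solvent mean cannot exceed its historical mean plus two standard deviations, and the positive control cannot fall below its historical mean minus two.
8. Flag means beyond the historical solvent mean plus four standard deviations, or a one-sided umbrella Williams result with P < 0.05. To guard against chance, require increases to exceed the historical range and be dose-dependent or reproducible.
9. Advance A, drop C, and advance B only after a valid day-9 negative. Experience with this schedule is limited, so give the team both dose limits to show how much exposure was gained.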